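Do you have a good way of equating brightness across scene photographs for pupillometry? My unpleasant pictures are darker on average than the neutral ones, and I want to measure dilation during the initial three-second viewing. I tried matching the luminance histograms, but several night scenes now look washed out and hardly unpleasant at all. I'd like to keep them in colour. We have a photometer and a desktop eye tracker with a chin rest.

I would match only mean luminance and leave the histogram shapes alone, since forcing those to match is what washes out night scenes.

1. Measure your monitor's red, green and blue response curves with the photometer, and calculate each picture's mean luminance from linearised values.
2. Pair each unpleasant picture with a similarly dark neutral one, adding neutral night scenes as needed. The categories must match, but the pictures need not all be equally bright.
3. Remove remaining differences by multiplying all three linear channels by the same factor, which preserves colour. Prefer dimming neutral pictures to brightening dark ones, then reapply gamma and verify with the photometer.
4. Precede each picture with two to three seconds of a scrambled version at the same mean luminance, using the last 500 ms as baseline. Keep room lighting constant and allow about six seconds between pictures.
5. Expect some initial constriction anyway, and analyse roughly 1.5 to 3 seconds, with luminance as a covariate.

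The pupil also responds to brightness where people look, so match the central regions and encourage central fixation, which reduces gaze-related measurement error too.

If you cannot replace or alter pictures, present scrambled versions as control trials and subtract their responses, though this correction is approximate. Either way, collect fresh valence and arousal ratings on the final set.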